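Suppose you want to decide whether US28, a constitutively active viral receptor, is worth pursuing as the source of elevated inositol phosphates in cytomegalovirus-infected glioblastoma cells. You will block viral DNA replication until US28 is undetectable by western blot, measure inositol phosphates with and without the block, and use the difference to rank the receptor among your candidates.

**If the signal barely drops, should US28 lose its ranking?**

No. In these cells, most of its signal persists even when the band disappears, so a small drop cannot show that it is unimportant.

**Which comparison reveals its contribution?**

Measure inositol phosphates in untreated and blocked infections alongside matched infections lacking the US28 gene. Subtract the corresponding null reading from each.

**What should determine the ranking?**

Deleting US28 brings the signal to background, whereas blocking replication does not. Rank the receptor by the signal lost on deletion.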